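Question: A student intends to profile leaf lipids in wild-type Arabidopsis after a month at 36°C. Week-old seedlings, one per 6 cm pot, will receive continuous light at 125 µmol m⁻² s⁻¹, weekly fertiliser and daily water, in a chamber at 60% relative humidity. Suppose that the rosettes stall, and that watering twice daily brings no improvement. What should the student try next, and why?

Model answer: The plan treats relative humidity as though it meant the same at every temperature. In fact drying power depends on the vapor pressure deficit, which at any fixed percentage more than doubles between 22°C and 36°C. Where water escapes faster than it can be conducted to the evaporating surface, topping up the source achieves little.

The leaves are that surface, the roots are the conduit, and the deficit is 2.4 kPa. The seedlings would probably be short of water despite wet soil, although this explanation is inferred. Taking the failure of extra watering as proof of heat injury would underestimate their tolerance, perhaps by 4°C, and needlessly cost the student the 36°C samples.

The student should keep the temperature and humidify the air. Above about 32°C, long-term growth in pots calls for at least 80% relative humidity, which permits about a month of vegetative growth at 36°C, although the plants are sterile. Fresh seedlings, established for seven days at 17°C, should be divided between 60% and at least 80%. A humidifier or vented covers can provide the increase, with temperature and humidity rechecked at plant level. The humid plants should continue making leaves, which can be harvested after 25–30 days.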